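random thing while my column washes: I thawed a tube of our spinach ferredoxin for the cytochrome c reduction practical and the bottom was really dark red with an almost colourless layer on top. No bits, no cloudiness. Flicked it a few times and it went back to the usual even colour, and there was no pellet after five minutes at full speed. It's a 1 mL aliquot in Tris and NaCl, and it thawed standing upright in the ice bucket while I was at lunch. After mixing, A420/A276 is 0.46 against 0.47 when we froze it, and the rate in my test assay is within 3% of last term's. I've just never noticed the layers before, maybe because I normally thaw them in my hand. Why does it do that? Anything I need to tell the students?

Your ferredoxin is fine, and what you saw is ordinary freeze concentration. Growing ice crystals exclude protein and salt, leaving them in a concentrated liquid between the crystals. On thawing, that dense liquid melts first and drains to the bottom, while the nearly pure ice floats and melts into a colourless layer on top. Standing upright in the ice bucket, the tube had nothing to stir it, and diffusion is far too slow to even things out over lunch. In your hand, the movement and warmth mix it as it melts. Most frozen solutions do this, but ferredoxin lets you see it.

A ratio of 0.46 against 0.47 is within measurement error, so the cluster is intact, and the unchanged rate and lack of a pellet agree. Use the aliquot as planned.

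For the students, two instructions will do:

- Thaw the tube completely, flick or gently invert it until the colour is even, then spin briefly and keep it on ice. Otherwise, someone sampling the top gets almost no ferredoxin and someone sampling the bottom gets far too much.
- Mix every other thawed reagent too, especially colourless ones such as NADPH and buffers, where the same layering is invisible.

If you have a spare aliquot, let it thaw undisturbed on the front bench to show them why mixing matters.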